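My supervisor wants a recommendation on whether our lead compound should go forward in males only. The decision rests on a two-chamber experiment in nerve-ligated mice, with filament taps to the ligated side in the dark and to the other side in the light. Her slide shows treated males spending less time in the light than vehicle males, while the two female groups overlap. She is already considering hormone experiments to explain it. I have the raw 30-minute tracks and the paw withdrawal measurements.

Most people would start by testing the sex-by-treatment interaction and, if it held up, backing the male-only program. But I would expect the same pattern if the compound worked equally well in everyone and our females simply never learned to avoid the taps. Even matching control totals wouldn't exclude that.

So my recommendation has to start from the vehicle animals. I'll plot their light percentages in six five-minute intervals and subtract the first from the sixth. For each sex, I want an overall dark preference, most individuals moving lightward, and a confidence interval that supports a positive mean shift.

If both sexes qualify, I can compare their drug-minus-vehicle differences in shift and take a discrepancy seriously. If the females don't, my memo will say that female efficacy is inconclusive on this test, which supports neither dropping them nor starting hormone work. Their withdrawal thresholds may still show relief. I would then propose a female pilot with stronger or more frequent taps, or prior chamber training, since those remedies remain unvalidated after nerve injury.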